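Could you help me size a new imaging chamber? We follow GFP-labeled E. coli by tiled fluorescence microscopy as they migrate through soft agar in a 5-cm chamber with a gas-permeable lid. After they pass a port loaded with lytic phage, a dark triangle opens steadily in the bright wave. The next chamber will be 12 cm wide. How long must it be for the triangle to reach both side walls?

Your triangle appears because phage removes cells from the wave, which also leaves their attractant unused. That surplus turns the neighboring cells inward, so the sides may reunite without ever reaching the walls, leaving a thin infection moving with the wave. Five centimeters is probably too short to reveal this. Before building, follow the leading gap for two days on an oil-overlaid 24-cm plate, and design around its maximum width and closure distance. If you simulate it, use multistage latency and separate attractant from nutrient, or the triangle may wrongly keep growing.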